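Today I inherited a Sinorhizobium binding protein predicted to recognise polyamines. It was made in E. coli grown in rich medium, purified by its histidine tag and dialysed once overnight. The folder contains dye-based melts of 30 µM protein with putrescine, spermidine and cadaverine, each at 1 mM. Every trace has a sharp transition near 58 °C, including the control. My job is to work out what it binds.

Solute binding proteins can hold host metabolites all the way through purification, and E. coli is rich in polyamines. I therefore cannot cross off any of these three. On paper, 1 mM ligand should stabilise even occupied protein. In practice, a preparation can ignore its true ligand and then shift by some 10 °C once exhaustively dialysed.

The overnight dialysis does not reassure me, because empty sites recapture whatever is released. The fraction free to leave is about KD/(KD + [empty protein]). If KD is 0.1 µM and half of my 30 µM protein is empty, that is 0.1/15.1, so removal is about 150 times slower.

My first task is to dialyse against four successive buffer changes with strong agitation. I will then repeat the same three compounds, using 20–40 µM protein and 1–2 mM ligand, before filling in the other polyamines. The annotation is more trustworthy about the class than about any one member.

If nothing moves, I will unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter and rescreen. I need to see a cooperative melt, though that shows only folding and cannot prove the site empty.

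Anything shifting by about 2 °C or more goes to isothermal titration calorimetry along with its relatives, since shift size ranks affinity poorly. I expect one site per protein. If concentrations are accurate and the fitted stoichiometry n is far below one, I will suspect leftover ligand or inactive protein, strip again and see whether n rises. A lower baseline melting temperature would also support removal.

The carryover explanation is an inference from a few proteins, and mass spectrometry could test it directly here. Only if stripped protein stays silent will I try other classes, remembering that persistent occupancy or faulty refolding would still be possible.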